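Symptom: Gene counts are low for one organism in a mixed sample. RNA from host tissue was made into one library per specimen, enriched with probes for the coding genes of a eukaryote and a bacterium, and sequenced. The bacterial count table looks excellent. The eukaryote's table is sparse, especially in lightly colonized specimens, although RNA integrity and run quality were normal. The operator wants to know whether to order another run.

Likely cause: Ribosomal RNA may have come through capture. A bacterial coding share near 90% does not rule this out. For a eukaryote captured from total RNA, expect only 20-30% of mapped reads to be countable, compared with about half after poly(A) selection. Resequencing the same library buys the same proportion of waste.

Diagnosis: Align the lowest-burden specimen against host and targets in a single reference. Keep multimapping reads, because filtering them conceals repeated rRNA loci. Record the target-mapped fraction and its coding, multimapping and rRNA shares.

Remedy:

1. If rRNA dominates, return to the stored RNA and split it. Use poly(A)-selected libraries for eukaryotic capture and total RNA libraries for bacterial capture. Stay with total RNA for the eukaryote if material is limiting or the relevant transcripts have no poly(A) tails. In that case, expect roughly two to six times the sequencing and poorer detection of weak genes.
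2. Confirm that the baits were designed from the annotation used for counting, as genes without baits are largely lost. Compare baits with host and target rRNA, and remove supposed coding genes that overlap rRNA from the table.
3. Set depth to desired coding counts / (target-mapped fraction × coding fraction), then increase it for duplicates. Begin with coding fractions of 0.9 for bacteria, 0.45-0.55 for selected eukaryotic libraries and 0.2-0.3 for unselected ones. Choose the lower value when the target is rare.
4. Run one rebuilt low-burden library, repeat the diagnosis, and revise the depth before committing the batch.
5. Count detected genes in increasing subsamples of the final reads. A curve that is still rising calls for more data.

Cautions: These starting values come from little data, and not every lab sees the problem, so let your own measurements decide. Nonspecific carryover, baits overlapping rRNA and mismapped host rRNA are all possible sources, which means a cleaner panel may not cure it.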